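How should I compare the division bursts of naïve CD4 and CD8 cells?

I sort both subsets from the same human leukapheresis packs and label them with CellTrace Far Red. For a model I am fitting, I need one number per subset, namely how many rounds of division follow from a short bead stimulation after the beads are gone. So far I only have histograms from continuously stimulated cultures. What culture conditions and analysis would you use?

Put the washed cells into complete medium that both blocks and supplies IL-2. Use basiliximab at 1 µg/mL, anti-IL-2 (MQ1-17H12) at 5 µg/mL, and recombinant human IL-2 at 31.6 U/mL.

You need the antibodies because your subsets may make different amounts of IL-2. It is tempting to stop there, but deprived cells die off, and your number depends on the final days. The added dose is around three times what the antibodies can mop up, so you might expect extra proliferation. With CD25 blocked, however, naïve cells live longer and still stop dividing essentially on schedule. Don't count on that if you omit basiliximab.

To get there, activate each labeled subset with anti-CD3/CD28 beads at 1:1 in 100 U/mL IL-2. At 42 hours, pull the beads, wash twice and take a starting count. Split the cells among the mixture above, antibodies without cytokine, and unsupplemented medium. The last shows what their own IL-2 contributes. Collect absolute live counts per generation every day for four days.

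For analysis, undo the expansion by dividing the count in generation i by 2^i. For example, 8,000 cells in generation three represent a cohort of 1,000. Calling these cohorts C_i, compute Σ(i × C_i)/ΣC_i for each day. Its peak in the antibodies-plus-IL-2 wells goes into your model. ΣC_i over its starting value gives survival.

The recipe reflects just one lab's work, so verify it in each subset. Against antibodies alone, look for higher late cohort totals, a similar fall in the division regulator Myc, and overlapping division curves wherever counts are adequate. Back off the IL-2 if the curve climbs higher. Repeat that check for memory cells, different antibodies or gentler activation.

If you later compare survival between donors, consult the control wells too, since manipulating IL-2 hides differences in production. A gap seen only in unsupplemented medium needs supernatant IL-2 and surface CD25 measurements before you call it intrinsic.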